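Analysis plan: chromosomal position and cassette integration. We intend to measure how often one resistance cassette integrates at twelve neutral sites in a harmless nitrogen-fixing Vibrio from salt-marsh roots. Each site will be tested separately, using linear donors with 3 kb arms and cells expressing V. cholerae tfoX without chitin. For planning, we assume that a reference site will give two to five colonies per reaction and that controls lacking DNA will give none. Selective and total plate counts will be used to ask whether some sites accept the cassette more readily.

Induction conditions will be settled before sites are compared, since counts this small would bury site differences in sampling noise. They also need not represent the host's capacity. TfoX works alongside a second regulator, QstR, and in a weak transformer limited by QstR, expressing both can raise the frequency by two orders of magnitude or more. Whether this marsh isolate responds is unknown.

Primary comparison. The reference donor will be tested in independent cultures carrying either tfoX or the inducible tfoX-qstR plasmid pCS32. There will be no qstR-only group, as that gives very few transformants. No-DNA and strong-transformer controls will accompany each run.

Conditions. Cells will grow at 30°C in LB with an added 200 mM NaCl, 23.14 mM MgCl2 and 4.2 mM KCl, initially with 100 μM IPTG. Reactions will contain 300 ng donor in 28 g/liter Instant Ocean. Frequency will equal resistant colonies divided by viable cells, with zeros reported as below detection.

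Decision. A large gain will commit us to co-expression, which is also the default if the comparison cannot be run. If both frequencies prove high, we will use tfoX.

If both stay low. A copy cured of the tfoX plasmid will receive PluxCDABE-gfp, be diluted 1:5,000 and be shaken overnight at 30°C. Low GFP/OD600 relative to a quorum-proficient strain, together with an intact LuxR-type regulator, will prompt luxO deletion and retesting under tfoX induction. With a normal signal, luxO will be left alone.

If both yield nothing, or failure persists. We will compare competence transcripts in induced and uninduced cells. Normal induction will direct attention to the nuclease Dns. Broad failure will prompt a trial of the isolate's own tfoX, followed if necessary by a change of host.

Final analysis. All twelve sites will be assayed under the one selected condition, and each frequency will be expressed relative to the reference site.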